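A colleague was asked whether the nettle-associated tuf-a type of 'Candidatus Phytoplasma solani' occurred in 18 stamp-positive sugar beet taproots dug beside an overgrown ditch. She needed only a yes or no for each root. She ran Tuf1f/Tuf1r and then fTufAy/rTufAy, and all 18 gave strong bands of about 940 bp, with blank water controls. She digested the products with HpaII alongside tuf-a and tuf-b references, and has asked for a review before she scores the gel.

Her approach is sound. Rescue with fusAF1/tufBR1 followed by fusAF2/tufBR1 is needed when stamp-positive roots give weak or absent tuf bands, as beets often do. Here every root amplified strongly, so there is nothing to recover. A TaiI digest would matter if she had to distinguish tuf-d from tuf-b, but HpaII already separates tuf-a from both.

She should compare each lane with the tuf-a reference, record it as "tuf-a" or "not tuf-a", and report the count out of 18.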